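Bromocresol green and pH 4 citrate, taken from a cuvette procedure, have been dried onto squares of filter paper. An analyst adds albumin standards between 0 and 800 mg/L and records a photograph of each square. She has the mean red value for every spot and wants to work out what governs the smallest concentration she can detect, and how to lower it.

Binding turns the dye blue, so approximately R = R₀ − mc, where R is red intensity and c is concentration. The detection limit is 3.3s/m, with s the intercept's standard deviation. Blank colour sets R₀, which cancels, so yellowness is the wrong target.

Solution pKa cannot reliably predict m on paper. Evidence is limited, but pH 5 can double or triple it. Therefore, dry 2.5 mM dye in 10 mM citrate at pH 4, 5 and 6, and compare slopes, detection limits and linear ranges. Tune buffer strength afterwards, because excess flattens or bends the line.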